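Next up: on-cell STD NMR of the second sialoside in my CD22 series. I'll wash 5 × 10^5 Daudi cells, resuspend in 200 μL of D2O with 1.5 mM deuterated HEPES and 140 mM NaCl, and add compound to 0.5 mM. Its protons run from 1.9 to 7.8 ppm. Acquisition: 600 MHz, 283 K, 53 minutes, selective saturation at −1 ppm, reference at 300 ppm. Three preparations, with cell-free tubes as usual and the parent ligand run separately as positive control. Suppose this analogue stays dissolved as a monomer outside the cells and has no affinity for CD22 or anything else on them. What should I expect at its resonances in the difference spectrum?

Let's start with what STD relies on in a purified protein sample. The pulse must saturate the large, slowly tumbling material while missing the ligand, and transfer must require close, sustained contact. We can ask whether either condition fails with whole cells.

Could our compound pick up saturation just by sharing the tube with them? Cells have broad resonances and will certainly be saturated at −1 ppm. But cross-relaxation falls with the sixth power of distance, and passing collisions are far too brief to transfer much. Our cells occupy roughly a microlitre or less of the 200 μL, so the compound tumbles in essentially ordinary solution. Trapping inside cells or sticking to membranes could give signals, but we have supposed neither happens. Relay through water is also negligible, since D2O leaves few protons to carry it and we observe nonexchangeable ones.

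Could we hit the compound directly? Its nearest resonance is 2.9 ppm away, or about 1,740 Hz, well outside the bandwidth of a normal selective pulse. A monomer has no broad aggregate tail reaching that far, and our cell-free tube checks for spillover. The 300 ppm reference is safely remote from both compound and cells.

We should therefore expect no STD signal above noise at the analogue's resonances, just as in the cell-free tube, although its peaks will be clear in the reference spectrum. Broad cellular background or tiny subtraction residuals may remain, but neither indicates binding. With the parent ligand giving its usual signals, that blank is the expected result for a nonbinder.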